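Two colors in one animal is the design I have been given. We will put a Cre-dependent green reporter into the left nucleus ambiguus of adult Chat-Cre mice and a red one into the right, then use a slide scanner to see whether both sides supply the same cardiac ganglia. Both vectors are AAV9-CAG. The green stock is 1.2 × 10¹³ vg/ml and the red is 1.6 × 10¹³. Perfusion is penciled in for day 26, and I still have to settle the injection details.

I would like strong signal for the scanner, but loading these stocks neat could cost me the animals. There are reports of sudden toxicity two to three weeks after AAV enters the ventrolateral medulla. A mouse could look perfect at its wound check and never reach day 26. My design also exposes both sides of a region needed for breathing and circulation.

Each stock will therefore be diluted about tenfold. For green, I will combine 3 µl with 27 µl of cold sterile PBS. For red, 3 µl plus 37 µl brings it to the same concentration, 1.2 × 10¹² vg/ml.

Cardiac neurons are strung out along the nucleus, so each side gets three injections of 50 nl, stepped about 300 µm along the rostrocaudal axis, with a five-minute hold before every retraction. Multiplying 1.2 × 10¹² vg/ml by 150 nl by 10⁻⁶ gives 1.8 × 10⁸ vg per side, or 3.6 × 10⁸ per mouse.

I cannot call that total safe, because no dose-response curve exists and preparations may differ. A small advance group will receive both actual lots, bilaterally, and run to day 26. With humane stopping criteria already agreed, I will assess their weight, respiration and movement each day, most attentively from day 8 onward. Delayed illness would mean less virus for the main group.

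Following perfusion, I will amplify each reporter with an antibody that does not recognize the other, mark ganglia with PGP9.5, and treat the sections with 0.1% Sudan Black. If the scanner misses thin fibers, better staining or confocal imaging comes ahead of any dose increase.

The brainstems must show each color in ChAT-positive ambiguus cells on its intended side. Label in the dorsal motor nucleus of the vagus would make the origin of cardiac fibers uncertain, and Cre-negative mice given both vectors should show neither color.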